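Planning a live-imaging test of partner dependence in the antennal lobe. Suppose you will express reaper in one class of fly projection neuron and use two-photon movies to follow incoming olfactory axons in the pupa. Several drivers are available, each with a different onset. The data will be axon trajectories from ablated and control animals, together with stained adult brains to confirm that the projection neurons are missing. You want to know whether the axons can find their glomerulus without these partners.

The likely fault in this design is that the movies and the proof of ablation come from different ages. Axons could appear to navigate unaided while much of their partners' dendritic material is still in place. This lag is known in pupal T4 neurons killed with hid at 25°C, where roughly a quarter to half of the signal remains two days after the driver starts, although adults have almost none. Drivers that are indistinguishable in adults can leave very different amounts in pupae. The rates have not been established for reaper or projection neurons, so determine them as follows.

1. Use control movies to define when the axons approach and enter the glomerulus. This is the interval in which loss has to be demonstrated.
2. Express membrane GFP together with reaper, using a colour distinct from the axon label. Fix ablated animals and equally staged controls without reaper across that interval, and include adults. Counterstain the neuropil.
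3. Measure the same region at the same depth in each brain. Calculate the remaining fraction as (mean GFP / mean counterstain in ablated brains) divided by (mean GFP / mean counterstain in controls). Intensity cannot tell you whether the residue is living dendrite or debris.
4. Verify apparent loss with a reporter under separate control, such as LexA. A neuron in which the killing driver has not yet come on is present but has no GFP.
5. If the fraction is high, try a driver with an earlier onset and measure again. That removes far more during growth in T4, but you must confirm the gain here.
6. Check that the lobe retains its general organization and that other inputs reach their targets. Ablation can damage the surrounding structure, which would confound any change in trajectory.

Record the main movies with the driver that leaves the least during targeting while keeping the lobe intact. Count normal navigation as evidence of independence only over the interval when the partners were largely absent. If every driver leaves a lot throughout, describe the ablation as partial and leave normal trajectories uninterpreted.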